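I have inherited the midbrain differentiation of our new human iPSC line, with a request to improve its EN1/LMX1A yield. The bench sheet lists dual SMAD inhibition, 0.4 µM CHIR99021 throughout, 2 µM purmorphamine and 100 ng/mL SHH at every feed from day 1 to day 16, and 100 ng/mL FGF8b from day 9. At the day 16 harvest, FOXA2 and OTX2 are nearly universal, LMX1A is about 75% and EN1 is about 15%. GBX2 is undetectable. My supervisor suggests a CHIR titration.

Plenty of FOXA2 with little EN1 makes me check when the Hedgehog agonist came out. If purmorphamine stops after about a week, EN1 can stay low even though FOXA2, LMX1A and OTX2 look finished. Here it went in at every feed up to harvest, along with SHH. Early withdrawal cannot be the cause, and there is no exposure left to extend. I will go ahead with the titration.

It fits the data, too. Our 0.4 µM is half the usual starting dose of about 0.8 µM, and weak WNT activation tends to leave cells too anterior. That would give abundant OTX2, no GBX2 and little EN1.

First, I will plate sister wells at equal density and give them 0.4, 0.6, 0.8, 1.0 or 1.2 µM CHIR from day 0. The SMAD inhibitors, purmorphamine, SHH and FGF8b will follow the existing sheet, and everything will be harvested on day 16. I want three independent differentiations before I trust a ranking.

Second, I will measure OTX2, GBX2 and KROX20 transcripts. I am looking for the range in which OTX2 falls slightly while the hindbrain genes stay low.

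Third, I will stain and count EN1/LMX1A double-positive cells as a share of all nuclei, since RNA levels will not tell me how many cells have changed. I will pick the dose that repeatedly gives the largest share, with FOXA2 preserved and OTX2 present in the EN1-positive cells. A dose that gains EN1 but loses OTX2 has probably overshot into anterior hindbrain, and I will reject it.

If the yield is still modest, I will try raising CHIR to 7 µM from day 11 as its own experiment. Last, I will mature cells from the best condition and make sure that the TH-positive neurons still have EN1 and FOXA2. I can tell my supervisor that the titration starts at the next passage.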